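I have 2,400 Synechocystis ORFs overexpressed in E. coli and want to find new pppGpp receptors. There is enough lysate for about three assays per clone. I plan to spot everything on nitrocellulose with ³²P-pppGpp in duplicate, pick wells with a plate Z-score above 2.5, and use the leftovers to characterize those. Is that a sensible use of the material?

**Best answer:** Replace the duplicate with a complete pass containing 100 µM unlabeled GTP. GTP-binding proteins in lysates also capture pppGpp, which can leave a selective receptor below your cutoff, where you would never retest it. GTP should suppress that background while sparing selective binding.

Calculate Z separately for each plate and condition, and advance anything above 2.5 in either. Keep the plain pass, because GTP also removes real targets that bind both nucleotides. Evidence for the gain is thin, so check newly appearing hits with purified protein.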